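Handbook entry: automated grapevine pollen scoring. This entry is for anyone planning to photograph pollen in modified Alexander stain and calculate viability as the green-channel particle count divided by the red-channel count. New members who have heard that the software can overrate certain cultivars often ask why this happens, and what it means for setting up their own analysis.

The usual approach gives both channels one minimum particle area, low enough to retain aborted grains, but that can also admit small fuchsin-stained blobs. These are common in some cultivars, including Muscat Ottonel. They register in green and not in red, so each one counted adds a "viable grain" without adding to the total. They may be expelled cytoplasm, precipitate or debris, and the filter is the same whichever they are.

1. Measure blobs, aborted grains and viable grains across genotypes, because cutoffs must suit your material and optics.
2. Keep the red minimum low enough for aborted grains, which belong in the total.
3. Put the green minimum just below the smallest viable grain, to exclude smaller objects without losing pollen.
4. Run a few images per genotype, including those richest in blobs, with shared and separate minima. Inspect what disappears and compare both results with hand counts, to reveal any bias.
5. Keep the raised minimum if no viable grains vanish and agreement improves. Lower it if they vanish. If blobs survive every cutoff that spares viable grains, score those samples by hand.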